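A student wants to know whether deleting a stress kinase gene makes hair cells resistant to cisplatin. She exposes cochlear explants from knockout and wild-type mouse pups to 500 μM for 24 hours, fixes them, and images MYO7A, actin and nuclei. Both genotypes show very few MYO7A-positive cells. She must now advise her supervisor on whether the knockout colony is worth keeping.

**Question 1. Do these images show that the deletion fails to protect?**

They do not. Such heavy exposure can make MYO7A nearly invisible in intact hair cells, probably through reduced protein synthesis. Both genotypes may have kept almost all their cells, in which case there was hardly any loss for the deletion to prevent.

**Question 2. How should she rescore them?**

She should use the actin and nuclear channels, accepting every bundle or cuticular plate with an intact nucleus beneath it, however faint the MYO7A. Side views will keep supporting cell nuclei out of the tally. Gaps count as missing cells, and fragmented nuclei indicate dying ones. She should then compare cells per 100 μm in equivalent regions.

**Question 3. What should decide the colony's future?**

She needs structural counts from both genotypes at a dose that kills hair cells, around 100 μM, with untreated controls and a 24-hour washout to see whether any advantage persists. She should also wash out some 500 μM cultures. Nearly restored staining with stable cell numbers would confirm that her original images reflected marker loss.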